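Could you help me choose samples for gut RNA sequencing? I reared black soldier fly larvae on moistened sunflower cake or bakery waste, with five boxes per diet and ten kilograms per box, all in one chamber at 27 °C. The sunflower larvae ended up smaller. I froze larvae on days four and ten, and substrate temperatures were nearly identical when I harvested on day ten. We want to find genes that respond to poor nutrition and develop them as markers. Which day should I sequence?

I would keep both sets frozen until you know how warm those boxes became. Ten kilograms of damp feed can produce considerable heat, and different feeds do so at different times. Yours could have been over 20 °C apart on day four despite agreeing on day ten. Your nutrition markers might then be heat response genes, and even the later samples could carry the effects of earlier stress.

1. Repeat the rearing with the same boxes, depth and airflow. Read the core of every box at least daily, starting when the feed goes in. This is the essential step.
2. At each reading, take pH and an edge temperature, and note where the larvae are sitting. They may have moved away from the middle.
3. Weigh and freeze a sample daily. Work out percent growth per day as 100 × ln(later weight / earlier weight) / days elapsed.
4. Draw temperature, pH and growth on aligned plots. Compare how high the peaks are, when they come and how long they last. Test diet by time, treating each box as a repeatedly measured unit.
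5. See whether growth dips with or after heating, and count the survivors. Total the time above several temperatures, such as 37, 40 and 44 °C, since published ambient limits don't translate directly to the core.
6. If the curves track each other throughout, sequence the new samples from when growth first diverges. If they don't, expression differences reflect feed and conditions together, and a temperature covariate won't reliably untangle one hot diet from one cool one.
7. In that case, raise both diets with and without cooling, keeping ration, moisture and density the same. Check that the cooled curves really match, then choose markers from those boxes. If cooling also narrows the weight gap, heat probably contributed. There is too little evidence to predict by how much, and sunflower fibre could still be responsible.

If you can only use the existing samples, state that temperatures before harvest were not recorded and that either heat or nutrition could explain the genes you find.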